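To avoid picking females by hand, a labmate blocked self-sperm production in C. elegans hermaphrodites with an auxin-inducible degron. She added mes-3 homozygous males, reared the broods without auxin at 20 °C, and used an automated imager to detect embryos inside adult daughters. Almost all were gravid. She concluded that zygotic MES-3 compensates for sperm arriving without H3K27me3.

Her way of preventing selfing may have cost her the phenotype. Sterility reportedly requires mes-3/+; fem-2(ts) mothers, whose offspring from unmarked sperm are mostly sterile even with a functional zygotic copy. Before claiming compensation, she should image that cross alongside hers. She should raise those mothers at 24 °C, mate them to homozygous males or heterozygous control brothers, and keep matings and broods at 15 °C. Only the homozygous fathers should give high sterility. The maternal requirement is thinly documented, so she should then test background and rearing temperature separately.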